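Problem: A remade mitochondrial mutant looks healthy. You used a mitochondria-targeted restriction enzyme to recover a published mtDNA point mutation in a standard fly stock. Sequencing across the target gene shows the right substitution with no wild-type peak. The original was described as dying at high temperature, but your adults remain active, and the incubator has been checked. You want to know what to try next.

Look first at the rest of the mtDNA. A published phenotype can require a second variant that the original mother happened to carry. CoI T300I kills adults within five days at 29 °C when CoIII residue 109 is leucine. With proline, found in most stocks including the w1118 tested, the mutant is essentially normal. Leucine alone is harmless, so inspecting donors for defects reveals nothing.

1. For T300I, genotype CoIII 109 in your own culture. For other alleles, compare the whole coding region with the original mutant or its parent.
2. If you find proline, expect control-like results and keep the line as a suppressed comparison.
3. Remake the mutant from the original maternal lineage or its closest match, requiring homoplasmic leucine for T300I. Backcrossing to males cannot supply mtDNA.
4. Carry that lineage through females, and introduce transgenes through males.
5. Confirm both sites and homoplasmy, backcross mutant and donor control to one nuclear background, and pilot the phenotype.

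Only this interacting pair is established here, so nuclear modifiers remain possible for other alleles.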